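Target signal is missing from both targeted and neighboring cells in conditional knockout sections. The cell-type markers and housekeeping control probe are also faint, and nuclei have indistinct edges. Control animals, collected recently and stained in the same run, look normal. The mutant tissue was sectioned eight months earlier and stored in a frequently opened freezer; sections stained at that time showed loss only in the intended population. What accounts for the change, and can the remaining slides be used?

The stored sections have almost certainly degraded. A conditional deletion would not weaken the housekeeping probe or blur nuclei, and the normal controls show that the staining worked. Repeated warming, condensation and refreezing damage both RNA and tissue structure. The original result still stands, but this run says nothing about the knockout.

The remaining slides are probably unsuitable for demonstrating loss, though one test is worthwhile. Take two or three from the best-protected box and run positive and negative control probes beside fresh tissue, choosing a positive control of similar abundance to your target. Postfixing for 15 to 30 minutes in cold 4% PFA and shortening the protease step may help fragile sections, but cannot restore RNA. Use that box only if nuclei are sharp, control signal approaches that of fresh tissue and the target returns in neighboring cells.

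Otherwise, recut any remaining blocks, discarding the exposed face, since uncut tissue keeps much better. Failing that, collect new mutants and littermates together. Your earlier images remain usable if they had matched controls, and failed slides may still serve for rough anatomy.

Store future sections at −80°C in small sealed boxes with desiccant, away from the door, and stain within about three months.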